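Counting 53BP1 foci and measuring DNA breaks directly can rank repair mutants in opposite orders. If you follow foci after drug washout and pursue only the lines where they persist, you risk dismissing the mutant that a physical assay ranks worst. The result to question is the reassuring one: foci that largely clear, especially in a mutant you expected to be defective.

This happens in quiescent TDP1-knockout RPE-1 cells expressing TDP1 variants and recovering from camptothecin. By foci, the H493R variant is blocked at 24 hours. The catalytically inactive H263A variant clears foci slowly, like the empty-vector knockout, and shows only a minor defect by then. By neutral comet assay, both variants are defective and H263A is worse. Chromosome fragments also show persistent breaks in H263A. Staining for γH2AX is unlikely to alert you, because those foci coincide with 53BP1 foci.

One possible explanation is that H263A cells signal their remaining breaks poorly, so foci clear without repair. Alternatively, dose could explain the disagreement, since the comet ranking comes from twice the camptothecin concentration used for foci.

Before ranking mutants, run neutral comets on every line, including those whose foci clear. Treat wild type, empty vector and mutants at one dose in one culture format, and score both foci and comets untreated, at washout and after 24 hours.

For comets, a workable starting point is 25 µM camptothecin for one hour, followed by recovery in drug-free medium. Confirm that foci are countable at your chosen dose. Electrophorese in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3, at 0.5 V/cm for one hour, and compare tail moments with those of each line's untreated control.

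Where the assays disagree, premature chromosome condensation gives a second physical measurement without requiring the cells to divide. Fuse five recovered cells per mitotic HeLa cell in 50% polyethylene glycol, incubate for one hour at 37 °C with demecolcine, and count fragments in Giemsa-stained spreads.

The mismatch is known for H263A in this setting, whereas both assays agree that H493R remains unrepaired. Agreement for one mutant therefore does not validate foci for another, even in the same protein. Other proteins, cell types and damaging agents may or may not show the mismatch, so make the same comparison before resting a ranking on foci there.

If the assays agree, keep using foci for those lines and conditions. If comet tails persist after foci have cleared under the same treatment, rank by the physical assay and do not call that line repaired.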